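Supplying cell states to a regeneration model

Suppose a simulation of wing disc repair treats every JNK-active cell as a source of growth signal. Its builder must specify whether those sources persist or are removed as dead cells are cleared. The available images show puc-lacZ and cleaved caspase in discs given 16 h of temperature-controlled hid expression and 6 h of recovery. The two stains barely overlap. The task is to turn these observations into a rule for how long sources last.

These images cannot justify making every source a survivor. Cells far into apoptosis lose the reporter, so a long pulse hides potential short-lived sources. Before setting the rule, repeat the staining after 6 h at 30 °C and 6 h at 18 °C, which should label both dying and surviving cells. Keep the recovery period, because puc-lacZ lags caspase by hours and barely rises during a short pulse. Treat these times as approximate, and check them against end-of-pulse discs and identically shifted discs without hid. Assign the model's sources from the new map.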